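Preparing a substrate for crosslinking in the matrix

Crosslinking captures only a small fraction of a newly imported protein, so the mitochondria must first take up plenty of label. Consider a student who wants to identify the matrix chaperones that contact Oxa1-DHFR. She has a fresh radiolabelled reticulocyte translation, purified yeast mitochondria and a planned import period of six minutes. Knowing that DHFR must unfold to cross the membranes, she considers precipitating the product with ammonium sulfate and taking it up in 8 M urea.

She should use the translation as it stands. A strong presequence does more than bind mitochondrial receptors, since it also recruits factors from the lysate. The Oxa1 presequence binds TOMM34, a co-chaperone that limits aggregation and promotes import, partly through Tom70. Precipitation followed by urea probably removes this assistance, and import can fall despite the unfolded passenger. Su9-DHFR responds similarly, whereas the weakly targeted Atp5-DHFR can benefit from the treatment.

The practical rule is to prepare the mitochondria first. Warm them for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH, then add undiluted lysate and mix immediately. Avoid diluting the precursor in advance, because it can aggregate within minutes. Adjust the amounts of lysate and mitochondria until the imported signal stops rising.

The evidence covers only a few DHFR fusions and does not distinguish the effect of precipitation from that of urea. She can verify her choice by importing treated and untreated portions of one translation for six minutes and comparing their absolute protease-protected signals.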